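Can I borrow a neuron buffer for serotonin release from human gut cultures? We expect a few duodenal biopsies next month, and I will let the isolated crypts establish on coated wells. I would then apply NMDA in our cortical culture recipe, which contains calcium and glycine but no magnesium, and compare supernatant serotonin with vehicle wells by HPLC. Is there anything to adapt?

A quick run could tell you that NMDA does nothing when the secreting cells have simply gone out with the washes. Established adherent gut crypts can lift rapidly in Mg²⁺-free buffer. That may or may not hold for your biopsies and coating, so spend a few wells checking.

Do a complete dummy assay with 0 versus 1.2 mM MgCl₂, keeping warmth, pH and pipetting alike, and leave some wells in warm medium. Count crypts in the same fields at the start and finish.

If both buffers hold them, and viability and secretion are normal, borrow the recipe. If both do worse than medium, fix your handling or coating and try again. If loss occurs only at zero, start with 1.2 mM in all washes and treatments, then test 0.6, 0.3 and 0.1 mM. There is no established safe floor, and residual channel block means a negative result cannot rule out receptors.

Commit the remaining wells to the lowest concentration that preserves attachment, viability and baseline serotonin release.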